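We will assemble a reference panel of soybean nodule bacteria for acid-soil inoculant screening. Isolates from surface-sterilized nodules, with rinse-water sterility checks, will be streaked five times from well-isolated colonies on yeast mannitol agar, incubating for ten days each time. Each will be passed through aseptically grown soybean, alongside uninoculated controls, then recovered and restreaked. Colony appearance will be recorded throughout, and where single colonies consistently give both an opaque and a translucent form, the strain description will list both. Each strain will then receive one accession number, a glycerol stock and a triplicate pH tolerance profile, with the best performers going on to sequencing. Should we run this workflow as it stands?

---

The rinse checks address surface contaminants, the uninoculated plants reveal stray nodulators, and ten days is generally enough for Bradyrhizobium colonies. Five streakings would ordinarily satisfy me. What gives me pause is treating a colony that keeps yielding two forms as one strain.

That could be real switching within one genotype. But these bacteria make sticky exopolysaccharide, and a well-isolated colony can grow from a clump containing two organisms. Repeated streaking need not break that association. Plant passage doesn't prove purity either, since one nodule can house two rhizobial strains or a non-nodulating companion. Recording both appearances cannot distinguish these explanations.

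Would it affect the screen? Some accessions would be single clones and others possibly mixtures, with low pH selecting the more tolerant member. Acid tolerance might then belong to one organism and nodulation to the other. Even true variants could differ in tolerance, making the profile depend on their proportions. Triplicates from one stock would reproduce the problem, and sequencing only the winners comes after the ranking and accessioning are done.

I can't tell how many will be mixed, but I think the risk is too substantial for a reference panel. I would run uniform isolates as planned and hold the two-form isolates before accession. For those, I would disperse the cells by vortexing in dilute Tween, dilution plate, and recover each form separately, then compare the forms by strain-level fingerprinting or sequencing. Distinct genotypes should go through the plant test and pH profiling as separate accessions. Only forms that match genetically and still regenerate each other should share one strain description.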